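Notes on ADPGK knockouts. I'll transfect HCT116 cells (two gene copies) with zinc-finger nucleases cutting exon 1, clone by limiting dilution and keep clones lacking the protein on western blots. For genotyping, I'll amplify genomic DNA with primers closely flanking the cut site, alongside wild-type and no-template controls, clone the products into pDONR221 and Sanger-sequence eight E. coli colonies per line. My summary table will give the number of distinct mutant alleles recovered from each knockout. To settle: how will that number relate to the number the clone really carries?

Suppose the table lists one mutant allele for a clone that really carries two, although the western is blank and both PCR controls behave. Working backwards, the second allele could have been lost during colony picking or amplification.

Picking is an unlikely culprit. With two equally represented alleles, the chance that eight colonies all carry the same one is 2 × (1/2)^8, or 0.8%. Even a 75:25 bias raises this only to about 10%.

Amplification is the real blind spot. Repair of a nuclease break sometimes produces a long deletion or large insertion, and closely flanking primers leave little margin. An allele lacking a primer site gives no product, while its partner gives a clean band and eight identical sequences. The wild-type control has intact sites, and the western is blank either way. As a rough estimate, this could affect a tenth or more of clones, making it a serious rival to true homozygosity whenever only one sequence appears. Sequencing more colonies cannot help.

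Overcounting is also possible, through polymerase errors or a mixed line arising from two founders or continued cutting after plating. It is easier to spot, because more than two sequences cannot fit two gene copies.

The number recovered will therefore often be right, but it is a minimum for a pure clone once sequence errors are excluded. Two distinct mutations account for both copies, whereas one means either identical alleles or an undetected second allele. Label the column "alleles detected", and resolve single-sequence clones with PCR spanning several kilobases and a copy-number assay at the cut site before calling them homozygous. Subclone any line with three or more convincing alleles.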